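Smoothing a brain scan is meant to reduce noise by averaging neighbouring voxels. A smoother confined by anatomical boundaries averages fewer of them than an ordinary one of equal width. When the accuracy score penalises averaging, it can win by doing less, and anatomy receives the credit.

In memory research, rejecting a near-copy of a studied picture is taken to show that a change was spotted. Failing to retrieve the original produces the same answer, so poorly retrieved pictures earn unmerited points. In each case, the competitors differ in a side quantity that feeds the score.

**Exercise**

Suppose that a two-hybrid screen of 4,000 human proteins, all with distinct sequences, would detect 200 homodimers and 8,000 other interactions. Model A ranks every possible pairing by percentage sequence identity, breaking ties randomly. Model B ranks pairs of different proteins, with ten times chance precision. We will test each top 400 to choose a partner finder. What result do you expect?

**Solution**

The candidates fall into classes with unequal odds, so a model's choice of class feeds its score. A preference for self-pairs corresponds to lighter smoothing or poorer retrieval: it earns points without the advertised ability.

Self-pairs are positive at 200/4,000, or 5%. Other pairs are positive at 8,000 in about eight million, or 0.1%. Every protein is identical to itself, so A fills its list with self-pairs and expects 20 hits. B expects 1% of 400, or four. A appears five times better while finding no partners, and repeating the assay would confirm its lead.

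Because self-interactions are so much denser, always count them in each top list and compare models separately on and off the diagonal. Mask the diagonal, draw A's top 400 again, and test those against B's. Until then, A is unvalidated for partner finding. Judge its homodimers against randomly chosen self-pairs, which here would do equally well.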